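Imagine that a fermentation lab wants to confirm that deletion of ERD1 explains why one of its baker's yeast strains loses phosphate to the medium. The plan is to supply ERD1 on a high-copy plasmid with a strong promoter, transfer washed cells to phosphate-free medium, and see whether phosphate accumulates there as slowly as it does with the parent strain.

Phosphate in the medium records total release, whatever caused it. We can therefore write release as the normal amount, plus any excess from missing ERD1 function, plus any excess from too much ERD1. Complementation asks whether the second term disappears, which is readable only when the third is negligible. Yet overexpressing ERD1 raises release even in wild-type yeast. Expression must therefore be near normal, a remedy that works for Arabidopsis ERD1A. Supply one copy of ERD1 under its own promoter, and judge rescue by that strain's release against the parent and the deletion strain.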